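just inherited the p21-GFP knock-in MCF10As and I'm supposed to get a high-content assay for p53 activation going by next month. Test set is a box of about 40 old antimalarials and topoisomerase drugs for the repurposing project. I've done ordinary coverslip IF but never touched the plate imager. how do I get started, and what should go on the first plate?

Make the first plate a controls-only, fixed-cell plate, which is essentially your coverslip IF in wells. Book imager training now and bring that plate along. Meanwhile, test for mycoplasma, freeze stocks, and find out whether the GFP is fused to p21, in which case it should be nuclear.

Seed about 3,000 cells per well in 100 µL of complete medium in a black, clear-bottom 96-well imaging plate, with half the plate at 6,000 to compare. Confluence and growth factor depletion can shift baseline p21. Fill the outer wells with PBS, and let the cells settle for 20 minutes at room temperature for even coverage.

The next day, give each density six wells of 0.1% DMSO, six of 10 µM nutlin-3a, and duplicate four-point dilutions of nutlin (0.1 to 3 µM) and etoposide (0.3 to 10 µM), matching DMSO throughout. Reserve the remaining wells for parental cells to measure background. After 24 hours, fix in 4% formaldehyde for 15 minutes, wash, and stain with 1 µg/mL Hoechst.

Image four to nine fields per well at 10x or 20x, setting exposure so nutlin wells don't saturate. Segment nuclei on Hoechst, then report cell count and the percentage above the DMSO wells' 95th percentile for nuclear GFP. Aim for a Z′ around 0.5 or better on two separate days. If GFP is dim, stain with anti-GFP and a far-red secondary.

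By week three, screen at six concentrations from about 10 nM to 30 µM, with controls on every plate. Your main trap is drug fluorescence: quinacrine glows in the GFP channel, and anthracyclines can bleed into it and reduce Hoechst staining. Run the same doses on parental cells, or use far-red p21 IF for those compounds.

Confirm hits with p53 staining and knockdown or knockout, since p21 can rise independently. Intercalators that evict histones, such as doxorubicin, may induce p53 targets without needing p53 even while raising its level, so staining or qPCR alone won't settle it. This may not hold in MCF10A, so check whether each hit's signal survives p53 loss. Etoposide damages DNA without evicting histones, so its signal should disappear. Keep bell-shaped responders too, and retest them in twofold steps, because high doses can shut down transcription or kill the cells.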